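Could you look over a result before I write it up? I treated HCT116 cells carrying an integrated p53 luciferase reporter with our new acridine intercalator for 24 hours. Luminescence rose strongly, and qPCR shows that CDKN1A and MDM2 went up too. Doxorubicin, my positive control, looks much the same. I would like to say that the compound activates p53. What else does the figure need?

Confirming a reporter by qPCR is customary, but intercalators that destabilize nucleosomes can raise both signals without p53. Even doxorubicin can activate the reporter that way.

Repeat both assays in matched wild-type and p53-knockout cells, normalizing luminescence to cell number. Add etoposide, which damages DNA without evicting histones and should activate the reporter only in wild-type cells. Claim p53 dependence if knockout abolishes your compound's response. Any induction that remains is a p53-independent component. Findings differ between labs, so check your own cells, and until then write "p53 dependence untested."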